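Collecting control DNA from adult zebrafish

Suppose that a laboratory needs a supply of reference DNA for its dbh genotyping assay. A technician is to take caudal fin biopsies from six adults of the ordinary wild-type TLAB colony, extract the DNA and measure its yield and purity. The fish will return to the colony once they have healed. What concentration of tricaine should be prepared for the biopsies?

The dose depends on the fish going into the bath. Adult dbh homozygotes often die after fin clipping at 0.16 mg/ml tricaine and survive 0.08 mg/ml, a pattern supported so far only by anecdote. The half dose is therefore used for known homozygotes and tried, with monitoring, in groups that may include them. These six donors are wild type, and the intended use of their DNA has no bearing on their tolerance. The technician should prepare the standard 0.16 mg/ml, confirm that each fish is unresponsive, and clip as usual.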